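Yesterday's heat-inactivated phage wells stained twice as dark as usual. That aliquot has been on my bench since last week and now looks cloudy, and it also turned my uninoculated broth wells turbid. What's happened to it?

Your aliquot is almost certainly contaminated. Lysate is mostly nutrient broth, so anything that got in or survived heating has had a week to grow. Precipitated protein can cloud a tube, but growth in uninoculated broth points to live organisms, which probably also supplied the extra stained biomass.

1. Streak a loopful on nonselective agar beside your host, then autoclave the aliquot. Plate the parent lysate and broth too, and incubate for one to three days. Unfamiliar colonies from the aliquot alone suggest handling, the likeliest source. Host-like colonies suggest carryover or failed filtration.
2. Make a fresh control from clean parent lysate, passing it through a 0.22 µm filter before your usual heat treatment. If the parent also grows colonies, prepare new lysate, because filtering leaves microbial products behind.
3. Confirm that the new batch gives no plaques on a lawn and no growth in broth after 48 hours. Freeze single-use aliquots at −20 °C so that no tube is opened twice.
4. Repeat yesterday's experiment, keeping those uninoculated wells. Any comparison with the contaminated control is unusable, as it would exaggerate the effect of live phage.

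Yesterday's comparison of live phage with untreated bacteria may still stand if their own sterility wells stayed clear. Check earlier plates that used this aliquot too, since contamination starts well before a tube looks cloudy.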